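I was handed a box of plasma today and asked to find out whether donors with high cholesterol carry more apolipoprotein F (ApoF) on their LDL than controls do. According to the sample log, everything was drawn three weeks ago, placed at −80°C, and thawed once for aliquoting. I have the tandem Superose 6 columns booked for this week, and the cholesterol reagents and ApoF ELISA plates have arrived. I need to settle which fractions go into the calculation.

Most people would find LDL by its cholesterol and total the ApoF in those fractions. Is there any reason I shouldn't? That calculation fails after long storage at −80°C, when ApoF drifts off LDL and turns up near 96 kDa. Roughly a fifth has moved by six months, and eventually most of it does. With an old archive, I would add that peak to the LDL peak.

These tubes are only three weeks old, however. The profile holds for at least two months and tolerates several freeze-thaw cycles, so neither their age nor the aliquoting calls for a correction. I can use the ordinary calculation.

I will filter each sample at 0.45 µm, load 500 µL, and collect 1 mL fractions. After locating LDL, I will assay ApoF across it and into the valley before the 470 kDa HDL-associated peak, which I will exclude. Then I will add up concentration times volume for the LDL fractions and divide by 0.5 mL. I will report that as LDL-bound ApoF, with the storage time beside it.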